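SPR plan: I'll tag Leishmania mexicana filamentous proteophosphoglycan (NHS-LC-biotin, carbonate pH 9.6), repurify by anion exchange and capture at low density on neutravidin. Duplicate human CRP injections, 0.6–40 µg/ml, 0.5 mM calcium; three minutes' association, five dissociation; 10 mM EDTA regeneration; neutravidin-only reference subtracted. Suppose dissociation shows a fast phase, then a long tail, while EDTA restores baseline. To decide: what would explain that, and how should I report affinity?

The natural reading is multivalent, calcium-dependent binding. CRP has five binding sites on one face, and fPPG carries many phosphoglycan repeats. Pentamers held by one or two contacts leave quickly, while those holding several, or rebinding nearby, form the tail. Low capture density does not remove this effect, because each filament is itself a dense array of sites. The return to baseline with EDTA shows that the tail is also calcium-dependent and argues against irreversible sticking.

Could biotinylation at pH 9.6 have damaged some sites and created a weakly binding population? It would have to alter a substantial share of the phosphoglycans that CRP recognises. NHS esters react mainly with primary amines on the protein backbone, which is a small part of fPPG, and the phosphosugar repeats have none. Their phosphodiester links are chiefly vulnerable to acid, and an ordinary labelling incubation in carbonate is much milder than the alkali used to strip glycans. A few biotins will leave the great majority of sites intact, so labelling is not a credible explanation for the two phases.

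For analysis, express CRP as pentamer of about 115 kDa, making the range roughly 5–350 nM. Show the reference-subtracted duplicates and fit residuals. A 1:1 model should fit poorly, and a better fit with two components would not establish two distinct kinds of site. If injections reach a plateau and approach saturation, derive the half-maximal concentration from those responses. Otherwise, label any kinetic estimate as model-dependent. Give the fast and slow dissociation rates with their amplitudes, quoting only an upper limit for the slow rate if the tail barely falls in five minutes.

The multivalent reading holds. Report an apparent KD that includes avidity, stating the model, capture level and 0.5 mM calcium, and do not present it as a single-site affinity.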